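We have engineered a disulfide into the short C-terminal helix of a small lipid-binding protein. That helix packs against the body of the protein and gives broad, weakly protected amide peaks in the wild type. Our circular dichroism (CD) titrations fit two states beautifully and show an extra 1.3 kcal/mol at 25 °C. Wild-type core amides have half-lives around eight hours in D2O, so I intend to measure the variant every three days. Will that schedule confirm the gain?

You could lose nearly all the signal before day three. Your schedule assumes ninefold slowing, from exp(1.3/0.593). But ellipticity includes helices that melt independently, while the slowest amides track the final opening event. Tying down a loose helix can move the CD curve with little effect on the core, and overlapping transitions can still fit two states well.

1. Map the disulfide against wild-type protection. Broad peaks and weak protection mark this helix as labile, however buried it looks.

2. Treat ninefold as a likely upper limit, and design for almost no core slowing. Give both proteins the same schedule, with a starting spectrum and dense sampling from 2 to 24 hours. Add points at three, six and nine days in case the effect is large. Aim for rates good to 5%, so that a difference of about 30% is resolvable.

3. Collect one-dimensional spectra immediately after adding D2O to catch fast amides near the disulfide. Larger effects are most likely there, though some sites may not change. Follow the core with serial two-dimensional spectra.

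4. Fit the decays and calculate PF = k_intrinsic/k_observed. In the EX2 regime, where reclosing is much faster than chemical exchange, ΔΔG = RT ln(PF_variant/PF_wild-type). Take the global value only from the most protected core amides, and list other sites separately.

5. If that value falls well below 1.3 kcal/mol, test the helix for sharper lines, more helical chemical shifts and slower proteolysis. Local protection may still be useful.

6. Match pH, temperature and buffer between methods, and check for self-association at a second concentration. An organic co-solvent can weaken dimers but may hide local protection differences.

The evidence for this pattern is thin, and non-two-state unfolding is its likely but unproven explanation. Your late points let you test the expectation without risking the experiment.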